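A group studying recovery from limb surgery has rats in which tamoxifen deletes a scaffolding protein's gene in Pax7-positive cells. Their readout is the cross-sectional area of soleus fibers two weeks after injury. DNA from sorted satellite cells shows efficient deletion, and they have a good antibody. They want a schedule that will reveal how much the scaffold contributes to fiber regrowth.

Deleting a gene leaves its existing protein in place. Once the message has decayed, the fraction remaining per cell is approximately

f = 2^(−t/h) × 2^(−n),

where t is elapsed time, h is the protein's half-life, and n is the number of divisions. In quiescent cells n is near zero, so a long half-life keeps f high despite waiting. Preliminary evidence suggests that mouse CaMKII lasts at least three months this way. Repair then starts with protein available, and fiber area understates its importance. Five divisions, however, bring f to about 3 percent even without decay, and injury makes satellite cells divide.

The schedule follows from this. First blot freshly isolated satellite cells after tamoxifen. If the scaffold is gone, injure once. Otherwise, give every group a preparatory injury and allow complete regeneration, piloting the mouse interval of eight weeks in rats. Verify protein loss against controls in myoblasts from a separate cohort's repaired muscles, and record baseline fiber size. Then reinjure the same soleus and measure at 14 days. Because the rebuilt fibers contain deleted nuclei, any deficit could arise in fibers, stem cells, or both.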